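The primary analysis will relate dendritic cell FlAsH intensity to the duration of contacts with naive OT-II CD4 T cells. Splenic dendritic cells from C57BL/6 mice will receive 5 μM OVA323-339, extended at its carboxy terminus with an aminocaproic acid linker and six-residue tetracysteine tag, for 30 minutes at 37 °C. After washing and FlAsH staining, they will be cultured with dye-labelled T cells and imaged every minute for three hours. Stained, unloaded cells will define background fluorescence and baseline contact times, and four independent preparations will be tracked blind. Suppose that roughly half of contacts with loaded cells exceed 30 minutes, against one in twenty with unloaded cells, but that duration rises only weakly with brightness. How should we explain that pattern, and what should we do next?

We will read this as antigen-dependent arrest, with brightness a weak guide to the stimulus each T cell receives. Loading at 5 μM probably puts most dendritic cells above the threshold for stable contact, while FlAsH also reports internalised peptide and nonspecific staining.

The tag is unlikely to explain the pattern. It lies beyond the core epitope, where it can extend from the open MHC class II groove, and the tenfold increase in long contacts indicates effective recognition. Any modest potency change is shared by all loaded cells.

Next, we will titrate peptide downwards, from 5 μM to about 5 nM, expecting long contacts to become rarer once presentation is limiting.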